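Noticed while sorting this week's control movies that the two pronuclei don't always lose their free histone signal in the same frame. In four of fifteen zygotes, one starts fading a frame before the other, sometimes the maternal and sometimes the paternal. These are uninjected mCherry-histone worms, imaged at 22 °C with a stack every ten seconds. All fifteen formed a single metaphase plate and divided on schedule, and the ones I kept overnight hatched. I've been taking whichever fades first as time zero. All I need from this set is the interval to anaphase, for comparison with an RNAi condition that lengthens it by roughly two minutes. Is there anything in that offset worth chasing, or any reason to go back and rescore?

No, there is nothing worth chasing, and no reason to rescore. The two pronuclei have separate envelopes, which need not become permeable at exactly the same moment. With a stack every ten seconds, even a difference of two or three seconds will sometimes put them in adjacent frames. Either one can lead, and your embryos form one plate, divide on time and hatch, all of which fits normal variation.

Taking whichever fades first is a sensible, reproducible time zero. Choosing the second instead would shorten four of your fifteen intervals by ten seconds and move the control mean by less than three seconds, against an effect of about 120 seconds.

Apply the same rule to the RNAi embryos, with the same frame interval and temperature, and define anaphase the same way in both groups, for example as the first frame with visible chromosome separation. A sentence in the methods saying that time zero was the first frame in which either pronucleus began losing free histone signal covers it. Keep the scores you have and go ahead with the comparison.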